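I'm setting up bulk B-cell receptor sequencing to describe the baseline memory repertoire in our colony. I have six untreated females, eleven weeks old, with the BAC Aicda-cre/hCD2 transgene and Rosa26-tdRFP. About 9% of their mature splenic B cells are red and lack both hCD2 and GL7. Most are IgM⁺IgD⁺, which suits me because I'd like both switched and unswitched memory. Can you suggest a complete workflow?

Those IgM⁺IgD⁺ cells could give you a mostly naive repertoire. This driver can delete the reporter's stop cassette in developing B cells, at expression levels that hCD2 staining misses. They remain red when they mature, so gating away transitional cells will not get rid of them. I would proceed as follows.

1. Size up the problem first, because it is not seen equally in all labs. Stain an aliquot of each spleen and calculate the percentage of T2 cells that are red divided by the percentage of mature non-germinal-center cells that are red. That approximates the developmental share if labeling holds steady and red cells survive like the others. T2 labeling anywhere near your 9% means color alone tells you little. A Cre-negative littermate cannot answer this.

2. Build a parent gate from live singlets that are dump⁻CD19⁺B220⁺CD138⁻, with CD3 in the dump to catch red T cells. Continue through CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻. Everything you sequence must also meet one of the next two criteria.

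3. Send IgM⁻IgD⁻ cells to the switched tube, confirming IgG or IgA if you have the channels.

4. For the unswitched tube, remove CD21-high, CD23-low marginal zone cells, then take IgM⁺ cells positive for CD73, CD80 or PD-L2. State in your methods that this omits marker-negative memory. That loss is worth accepting.

5. Expect far fewer cells than 9% suggests. Combine spleens instead of loosening the gates. If an induced response would serve your question, you could also immunize, wait four weeks or longer, and add an antigen probe.

6. Sequence the JH4 intron from both tubes, with RFP⁻ naive and germinal center cells as references. Count how many sequences are mutated, because a small minority can drive up the average. This demonstrates enrichment but does not give a purity figure.

Repeat the first step whenever you change age, reporter or driver.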